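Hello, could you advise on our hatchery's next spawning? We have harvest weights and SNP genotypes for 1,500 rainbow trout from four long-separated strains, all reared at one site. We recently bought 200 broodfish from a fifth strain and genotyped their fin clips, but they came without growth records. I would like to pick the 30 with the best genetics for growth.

Use genomic BLUP with an intercept as its only fixed effect. Adjust weights for rearing effects, preserve genetic strain differences, include all 1,700 fish in the relationship matrix, and select on predicted genetic value.

Adding fixed strain effects usually worsens ranking inside an unrecorded strain, while fixed principal components occasionally wreck it. Randomly splitting fish for validation masks this.

Experience elsewhere varies, so verify it: hold back each recorded strain completely and correlate its predicted and observed weights. Accept extra terms only for consistent gains, watching the worst strain too.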